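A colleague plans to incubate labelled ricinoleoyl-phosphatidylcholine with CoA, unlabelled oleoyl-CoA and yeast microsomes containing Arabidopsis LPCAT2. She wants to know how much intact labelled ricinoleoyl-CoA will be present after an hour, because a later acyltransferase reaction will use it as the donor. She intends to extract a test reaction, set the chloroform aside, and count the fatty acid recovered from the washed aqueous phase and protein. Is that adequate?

Yes, her measurement fits her purpose. Setting the chloroform aside causes trouble when the question is how much ricinoleate leaves phosphatidylcholine (PC), or which acyl group the enzyme prefers. With LPCAT2 in yeast microsomes, nearly all released ricinoleate is found as free acid in that phase, so those questions require acyl-CoA and free acid to be added together.

She, however, needs the amount of thioester available to the next enzyme. Free ricinoleic acid is no part of that yield, and including it would greatly overstate her supply of donor. She can proceed as follows.

1. Add 9 nmol sn-2-labelled PC in benzene to freeze-dried microsomes (43 µg protein) lacking the host LPCAT, and evaporate the benzene. Treat empty-vector microsomes identically to show the background.
2. Supply 200 nmol CoA, 1 mg albumin and 10 nmol oleoyl-CoA in 100 µl phosphate buffer, pH 7.2. Hold at 30 °C for one hour.
3. Stop and extract with acetic acid and chloroform/methanol. Keep the aqueous phase together with the denatured protein, since the acyl-CoA stays with them.
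4. Wash this material with chloroform, so that leftover labelled PC and free acid are not mistaken for product.
5. Saponify, acidify and extract it, then separate the fatty acids and count the ricinoleate. This destroys the thioester, so material for the later reaction must come from a parallel tube.
6. Divide the counts, corrected for counting efficiency and background, by the specific activity of the labelled ricinoleate to obtain the amount recovered as ricinoleoyl-CoA.

She should expect only traces, even with the oleoyl-CoA present. Cleavage by yeast thioesterases is the likely explanation, but a small figure describes her available supply whatever the cause. The plan is approved as written, and she should use the acyl-CoA figure alone to decide whether there is enough for the next reaction.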